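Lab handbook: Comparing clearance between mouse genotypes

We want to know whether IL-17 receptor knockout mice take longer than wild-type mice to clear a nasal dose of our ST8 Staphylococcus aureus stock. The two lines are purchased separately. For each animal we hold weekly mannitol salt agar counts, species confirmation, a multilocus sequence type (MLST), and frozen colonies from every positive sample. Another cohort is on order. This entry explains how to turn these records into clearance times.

Calculate clearance only after establishing which cultures contain our stock. Purchased mice can bring their own S. aureus, including ST8, which the seven conserved MLST genes cannot separate from ours. A resident may keep the stock out and grow at every sampling. A mouse we never colonized then looks like one that never cleared, and a shipment difference looks like a genotype effect.

1. Sequence the spa repeat region of the frozen colonies and the stock. This step matters most, because colonies of another type must not extend an animal's clearance time.
2. Culture nasal and fecal samples from every future shipment before dosing, and save and type any isolates. One clean delivery does not vouch for the next.
3. Exclude cages with carriers, or house and analyze them apart. Keep separately caged shams from each shipment, since screening can miss carriage.
4. Confirm spa matches by whole-genome comparison or a validated strain marker wherever residents share the type or baseline cultures are missing. This includes the current cohort.
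5. Type enough random colonies. With n colonies, you miss a strain at frequency f with probability (1 − f)^n, so 14 detect a 20% minority about 95% of the time. Where fewer were saved, state the weaker detection limit.
6. Multiply total CFU by the matching fraction to estimate stock burden each week. Report the proportion of each genotype with confirmed stock, then compare clearance among those animals.
7. Check that shams stayed negative and that the assay separates stock from residents. Mismatches grouped by cage or shipment suggest prior carriage.

Residents sharing the stock's sequence type are known from incidental observations at one facility, and exclusion was inferred. Our arrival cultures will show whether our suppliers are affected. Until typing is complete, label the curves as ST8 carriage of unconfirmed origin.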